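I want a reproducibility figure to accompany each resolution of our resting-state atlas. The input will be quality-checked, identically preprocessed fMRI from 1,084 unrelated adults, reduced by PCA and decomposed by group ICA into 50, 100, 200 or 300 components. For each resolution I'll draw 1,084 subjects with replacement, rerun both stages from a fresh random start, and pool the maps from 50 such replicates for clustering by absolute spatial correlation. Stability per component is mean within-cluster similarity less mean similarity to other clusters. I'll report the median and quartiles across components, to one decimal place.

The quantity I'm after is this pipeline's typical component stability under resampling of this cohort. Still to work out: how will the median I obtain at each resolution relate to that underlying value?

Let's write down the target first: this pipeline's stability when this cohort is resampled. Drawing subjects with replacement and rerunning both PCA and ICA samples exactly that variation, including the random starts. Overlap between draws would matter if we claimed replication in independent cohorts, but here it belongs to the definition.

Now we ask whether 50 replicates are enough, or whether the median would keep moving as we added more. A well-recovered component contributes about 50 maps, giving 1,225 pairs. Those pairs are dependent, so we should count roughly 50 independent contributions. If a map's average similarity varies between replicates by 0.1 to 0.2, we get a rough standard error of a few hundredths per component. The median over 50 to 300 components should be steadier, perhaps within 0.01 to 0.02, even though components share replicates. Weak components may split or merge, but they would have to do so in large numbers near the middle of the distribution to shift the median by a tenth.

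We can also check for a systematic dependence on replicate count. Averages over distinct pairs do not inherently grow or shrink with more runs. If the code includes self-correlations, a cluster of 50 with true similarity 0.6 gains only 0.4 divided by 50, or 0.008. Clustering and scoring the same maps adds some optimism for the least stable components, but that mainly affects the lower tail.

So we should expect each median to closely estimate the underlying value, with error smaller than the one-decimal reporting step and no material bias from using 50 replicates. A value near a rounding boundary could land on either side. Stability may well fall at higher resolutions, and that would be a real property of this pipeline on this cohort. We can report the medians and quartiles as planned.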